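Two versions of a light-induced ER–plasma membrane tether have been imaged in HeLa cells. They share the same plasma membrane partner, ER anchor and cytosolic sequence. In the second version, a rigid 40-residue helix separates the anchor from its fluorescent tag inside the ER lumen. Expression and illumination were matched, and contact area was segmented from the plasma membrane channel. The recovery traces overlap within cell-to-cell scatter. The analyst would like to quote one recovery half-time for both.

Begin with what produces the signal. Contact area reflects tethers bridging the cytosol between two membranes. Lengthening a rigid spacer within that bridge makes contacts form sooner, grow larger, dissolve more slowly and retain a higher plateau, so a shared dimerizer would not justify a shared fit.

Here the helix lies in the ER lumen. The added span is 0.15 nm times the number of added bridging residues, which is zero. Expression and light also match, so the ordinary common fit is appropriate.

Suppose the area A above a plateau P disappears at a rate proportional to what remains:

dA/dt = −k_off(A − P).

Integrating from the moment the light goes off gives

A(t) = P + (A_peak − P)exp(−k_off·t).

The removable area has halved when exp(−k_off·t) = 1/2, so the half-time is ln2/k_off. With starting area A₀, the share of induced area left over is (P − A₀)/(A_peak − A₀).

Fit each cell, pool both versions, and report one half-time and one residual fraction with their spread. The overlapping traces can be taken at face value.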